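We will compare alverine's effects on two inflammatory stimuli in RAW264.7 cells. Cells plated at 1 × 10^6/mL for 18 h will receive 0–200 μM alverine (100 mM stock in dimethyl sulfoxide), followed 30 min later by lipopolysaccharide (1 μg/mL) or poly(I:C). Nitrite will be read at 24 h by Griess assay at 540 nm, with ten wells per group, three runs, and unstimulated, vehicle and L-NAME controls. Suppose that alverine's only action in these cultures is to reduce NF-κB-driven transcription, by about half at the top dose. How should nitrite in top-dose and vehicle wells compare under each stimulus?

Your nitrite signal depends on induction of iNOS, so the question is whether both stimuli need NF-κB to achieve it. LPS acts through TLR4, while poly(I:C) acts through TLR3 and cytosolic RNA sensors and leans more on IRF3 and interferon. However, both activate NF-κB, and the iNOS promoter uses it together with interferon-driven STAT1 and IRF1. The interferon arm is therefore unlikely to bypass the inhibition.

One difference between treated and vehicle wells could be the number of living cells. An amphiphilic amine at 200 μM could be toxic, and fewer cells would mean less nitrite. Your premise excludes direct toxicity, though, leaving only the loss of NF-κB survival signalling. To mimic a halving of nitrite, that would have to remove roughly half the cells early in the incubation, which is unlikely with half the NF-κB activity remaining. A parallel viability measurement in stimulated wells would check that premise in the real cultures.

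The top dose also brings 0.2% DMSO, whose effect should be small and will cancel if the vehicle wells match it. Background nitrite, by contrast, does not cancel in a ratio. It should be minor beside the LPS response, but could make inhibition of a weaker poly(I:C) response look smaller. Subtracting your unstimulated values and making standards in the same medium deals with this.

You should see less nitrite in top-dose wells than in vehicle wells under both stimuli, with a graded decline across the doses. Roughly half the induced signal is a reasonable expectation, although promoter cooperativity and accumulation over 24 hours mean that the reductions need not be exactly 50% or identical. Poly(I:C) will probably give less nitrite overall, so express each result relative to its own stimulated vehicle control. L-NAME should lower both, confirming that the signal comes from nitric oxide synthase.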